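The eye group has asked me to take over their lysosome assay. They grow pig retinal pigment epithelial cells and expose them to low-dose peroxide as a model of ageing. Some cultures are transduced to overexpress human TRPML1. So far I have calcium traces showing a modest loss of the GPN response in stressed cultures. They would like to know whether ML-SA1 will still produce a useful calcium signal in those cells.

My first thought is that less calcium in means less calcium out. But that holds gating constant, and peroxide is an oxidant acting on an oxidant-sensitive channel. If TRPML1 has been opening more throughout the exposure, it could have caused the GPN loss itself. It could also answer ML-SA1 so much more strongly that the peak grows. Supposing opening rose 1.5-fold and driving force fell to 0.8, I would get 1.2 times the release rate. I can't assume the transduced cultures are limited by their stores, either.

So I need to measure the agonist response directly. I'll start with a dose curve and stay well below its plateau. Then I'll assign matched dishes to GPN or ML-SA1, with no added calcium and 1 mM EGTA, and divide the stressed amplitudes above baseline by the unstressed ones.

GPN down with ML-SA1 up would suggest a persistently active channel. Two decreases would favour depletion without ruling out sensitization, especially if little calcium remains. I have no evidence on the balance in pig retinal cells, so I'll request endolysosomal patch recordings to examine the channel with luminal calcium held fixed.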